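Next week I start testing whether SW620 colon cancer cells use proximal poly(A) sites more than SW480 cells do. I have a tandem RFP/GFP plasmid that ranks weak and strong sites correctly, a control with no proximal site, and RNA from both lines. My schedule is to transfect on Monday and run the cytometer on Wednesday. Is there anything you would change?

I would change the delivery, because transient reporters can rank sites correctly yet blur real differences between lines. Integrate doxycycline-inducible versions of both constructs using piggyBac, with three independent pools per construct and line. Select for about two weeks, until free plasmid has cleared, then induce for about 48 hours. Compare median log2(RFP/GFP) in RFP-positive cells after subtracting each line's control. The higher line uses the proximal site more. Few lines have been tested this way, so confirm the direction against endogenous isoform ratios in your RNA, including intronic sites.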